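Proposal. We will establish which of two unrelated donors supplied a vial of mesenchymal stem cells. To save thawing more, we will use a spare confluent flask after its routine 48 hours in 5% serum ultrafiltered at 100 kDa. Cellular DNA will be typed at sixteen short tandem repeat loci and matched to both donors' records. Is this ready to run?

Review. The cells will be living on a fractionated supplement, and fractionation often discards helpful material with the unwanted. A 100 kDa membrane removes most serum protein, including growth factors, so stem cells may divide slowly while staying viable. That could well happen in this flask.

To mislead you, however, it needs a readout that depends on growth or cell behaviour, such as vesicle yield. Yours is inherited repeat length. Two lean days cannot turn one donor's genotype into the other's, and a confluent flask already holds far more DNA than typing requires. Keep the ultrafiltered serum, extract the DNA and match the profiles as proposed.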